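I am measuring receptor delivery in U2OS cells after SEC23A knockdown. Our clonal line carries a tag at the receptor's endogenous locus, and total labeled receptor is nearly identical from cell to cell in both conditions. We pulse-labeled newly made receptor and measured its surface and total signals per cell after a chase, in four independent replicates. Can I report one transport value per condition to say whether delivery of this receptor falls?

Yes, one value per condition and replicate is appropriate. Pooling can hide a partial export defect when cargo expression varies widely, because the defect may show mainly in a heavily loaded minority. Your cells all make nearly the same endogenous amount, so there is no such minority to separate.

Divide background-corrected surface signal by background-corrected total signal for each healthy cell. Calculate R = median knockdown transport / median control transport in each replicate, and test log R against zero. Report 100 × (1 − R) as the percentage inhibition at this receptor's native load.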